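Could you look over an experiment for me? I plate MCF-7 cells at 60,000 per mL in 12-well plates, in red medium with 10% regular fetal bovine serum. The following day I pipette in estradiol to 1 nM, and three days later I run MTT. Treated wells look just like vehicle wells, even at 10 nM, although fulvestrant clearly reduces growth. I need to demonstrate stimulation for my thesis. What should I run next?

Start by changing the medium daily. Your cells are probably filling it with secreted factors that mask stimulation, and a higher dose or a top-up cannot clear them. Fulvestrant inhibition does not prove saturation, and your serum provides only around 7 pM estradiol.

1. Reduce seeding to about 10,000 cells/mL and allow attachment overnight.
2. Mix 5 µL of 1 µM estradiol into each 5 mL of warm, fresh medium, and make a matching vehicle.
3. Draw off all the old medium and gently refill with these mixtures, without letting wells dry.
4. Do this again every 24 hours in both groups.

Include unchanged wells and your original density, and read on days two and three. Divide blank-subtracted treated absorbance by blank-subtracted vehicle absorbance within each condition, then keep the setup that sustains stimulation below confluence.

Confirm with counts, and check for cells lost during aspiration. The benefit has been examined in few lines, so your pilot must establish its size. Expect fulvestrant to look weaker under this schedule.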